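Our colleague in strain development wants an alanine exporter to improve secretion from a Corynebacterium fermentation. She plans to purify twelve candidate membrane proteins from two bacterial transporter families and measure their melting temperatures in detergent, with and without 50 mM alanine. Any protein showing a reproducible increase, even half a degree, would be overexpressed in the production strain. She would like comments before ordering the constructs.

The plan needs proteins that are known to carry something else. Among mitochondrial carriers, alanine and glycine at 10 to 50 mM stabilize members whose substrates are unrelated to either. Whether her bacterial families behave this way in her detergent has to be checked, and until then a repeatable half degree cannot be read as recognition.

For each family, she should add several members with established, unrelated substrates. She should melt these and the candidates in triplicate with alanine and with glycine, each at 10 and 50 mM, keeping buffer, detergent and lipid identical. From each melting temperature she should subtract that protein's own value without amino acid, then compare shifts within each family at each concentration.

A small rise shared with the reference proteins suggests general stabilization and earns a candidate no priority. A background figure borrowed from mitochondrial carriers would be no substitute for these measurements.

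She should order the reference constructs now and run alanine transport assays on candidates whose shift is unique or clearly larger, before engineering the strain.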